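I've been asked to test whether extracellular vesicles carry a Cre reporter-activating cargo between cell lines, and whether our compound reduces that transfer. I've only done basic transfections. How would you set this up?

I'd make stable Cre-expressing donors and recipients carrying a loxP red-to-green reporter, then establish transfer before adding compound. Avoid transiently transfected donors, because leftover plasmid complexes can mimic vesicle transfer.

- Validate the reporter by transfecting Cre directly, and measure background in recipients alone.
- Grow donors for 48 hours in vesicle-depleted medium. Clear it at 300 g for 10 minutes and 2,000 g for 20, then concentrate and purify by size exclusion. Pelleting at 100,000 g also works, but is less clean.
- Count particles and blot for CD63, TSG101 and calnexin, which should be depleted.
- Try 1,000 to 100,000 particles per recipient and run flow cytometry at 72 hours. Switching is often below 1%, so collect at least 100,000 cells.
- Include Cre-negative vesicles and vesicle-depleted conditioned medium as controls.

Next, compare a nontoxic compound dose range with vehicle across three independent preparations. Treat donors to test release, loading vesicles from equal cell numbers, since equalizing particles would hide that effect. Treat recipients to test uptake and delivery. Also test the compound against a low dose of directly transfected Cre to exclude reporter interference.

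If switching is undetectable, try coculture for five to seven days, which is more sensitive but cannot prove vesicle involvement. Donors expressing VSV-G make a useful positive control because it boosts delivery.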